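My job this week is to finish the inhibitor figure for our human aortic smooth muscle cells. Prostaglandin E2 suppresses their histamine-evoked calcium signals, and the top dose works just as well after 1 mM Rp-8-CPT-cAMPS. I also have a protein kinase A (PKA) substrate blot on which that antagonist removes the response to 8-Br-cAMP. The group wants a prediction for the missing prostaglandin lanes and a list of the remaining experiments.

A whole-cell blot adds up many substrates and PKA pools, while calcium suppression may need just one small, saturated pool. I therefore can't carry the calcium result over to the bands. My prediction is that prostaglandin-evoked phosphorylation will fall partway toward basal, even with maximal suppression intact.

First I need matched prostaglandin curves for cAMP, phosphorylation and calcium. Function could be a hundred times more sensitive than cAMP accumulation without telling me whether the blot has anything to spare.

The comparison that matters most comes next. I'll choose an analog dose that phosphorylates about as strongly as the prostaglandin and run both with and without antagonist, including unstimulated lanes. Inhibition is 1 − (rise over basal with antagonist)/(rise over basal without it). I expect nearly one for the analog and an intermediate value for the receptor.

I'll repeat this with ATP-competitive H89, which could reverse that ranking. Since H89 hits other kinases, I also need the inhibitor peptide PKI and an inactive control. I must verify delivery by blot, and switch to viral expression if permeant peptide does nothing.

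For calcium, I'll fit full curves and report the maximum and ΔpIC50, control minus inhibited. The fold shift is 10^ΔpIC50. A shift of around threefold would be invisible at a saturating dose, whereas H89 and PKI may lower the maximum itself.

Last, I'll inhibit adenylyl cyclase at submaximal prostaglandin doses. If cAMP is well mixed and roughly proportional to dose, retaining a fraction f of synthesis should shift the curve by 1/f. No shift would suggest local saturation. To check for resistant cyclase, I'll confirm that cAMP and bands fall and ask whether a receptor making less cAMP is more vulnerable.

These expectations rest on few replicates in one cell type, with local cAMP only inferred, so my own curves must settle the sizes.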